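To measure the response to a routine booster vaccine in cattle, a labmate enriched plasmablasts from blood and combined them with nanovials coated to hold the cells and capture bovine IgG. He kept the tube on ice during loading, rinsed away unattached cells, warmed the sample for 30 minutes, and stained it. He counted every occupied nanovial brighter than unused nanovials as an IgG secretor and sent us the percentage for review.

Captured IgG stays on a nanovial regardless of which cell made it. Because plasmablasts leak some antibody even on ice, his count may include non-secretors labeled by their neighbors during loading. He should add about 25 µg/mL of unconjugated anti-bovine IgG to the cells first, load with it present, and wash it out before warming so that genuine secretion is captured. His 30-minute collection should stay, as it limits saturation. The dose is unproven for cattle, so he should verify that it lowers the signal on IgM-positive cells without dimming strong secretors.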